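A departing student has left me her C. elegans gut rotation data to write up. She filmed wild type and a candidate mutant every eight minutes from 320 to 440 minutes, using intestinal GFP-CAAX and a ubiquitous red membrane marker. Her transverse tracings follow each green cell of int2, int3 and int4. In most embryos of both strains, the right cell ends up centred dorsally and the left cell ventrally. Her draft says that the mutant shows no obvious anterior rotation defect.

I should keep her reading and finish the analysis. A normal-looking result is suspect when dorsal and ventral calls come from nuclei, which can take those positions inside cells that never turned. Her GFP carries a CAAX membrane anchor, so the tracings show the cells themselves. Outlines centred above and below mean that both boundaries have left the midlines. She also followed the cells from before rotation, so the right cell's arrival on top establishes the normal direction.

I'll tabulate her calls for each ring, compare the strains at matching stages, and give the proportions with confidence intervals. Direction gets its own column, and any second ring with extra cells gets a separate entry. A few unfinished turns are expected even in wild type, so those alone won't change the conclusion.

There is no reason to build another strain or repeat the imaging. I'll write that no defect was evident in int2 to int4, name the markers, and leave the later-turning posterior rings outside the claim.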